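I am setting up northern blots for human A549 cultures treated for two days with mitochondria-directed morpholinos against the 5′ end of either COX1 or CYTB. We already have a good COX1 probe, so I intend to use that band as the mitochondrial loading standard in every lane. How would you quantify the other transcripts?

Choose another standard, because a COX1 blocker can swiftly deplete that message in human cells without cutting it. Divide each band by a nuclear reference and, separately, by several untargeted mitochondrial bands, then compare with mock. Internal-site morpholinos and isolated mitochondria do not show this loss, so include an internal-site control.

Reduced translation may explain it, although labs get unexplained decreases, increases or no change with ribosome inhibitors. Verify it in A549. CYTB may respond differently, so measure both RNAs and confirm each block by pulse-labeling proteins under emetine.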